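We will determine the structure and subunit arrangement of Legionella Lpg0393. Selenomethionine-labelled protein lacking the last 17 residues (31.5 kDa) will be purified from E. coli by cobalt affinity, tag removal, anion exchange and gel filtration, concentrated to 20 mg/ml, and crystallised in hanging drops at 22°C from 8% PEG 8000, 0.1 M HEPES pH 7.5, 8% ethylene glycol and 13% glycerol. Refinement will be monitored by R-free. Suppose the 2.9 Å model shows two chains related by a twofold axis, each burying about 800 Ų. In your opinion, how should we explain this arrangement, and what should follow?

Let's draw the two chains and ask what could put them together. A natural dimer would usually have a twofold axis, but twofold contacts are also common in crystals of monomers. R-free tells us whether the model fits the diffraction, and either origin fits equally well.

Could packing alone bury 800 Å² per chain? Quite easily. Most lattice contacts are smaller, and stable dimers often bury over 1,000 Å², but we are in the range where they overlap. Our 20 mg/ml stock is about 0.6 mM, and PEG further favours association. Even a dissociation constant near 1 mM could populate this contact during crystallisation while leaving the protein almost entirely monomeric at micromolar concentrations. That is enough to change the interpretation.

We have also removed 17 residues, which might cover this surface or contribute to another interface. That matters chiefly if the truncated end lies near the contact, which we can inspect.

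We should therefore report two chains related by a twofold axis and provisionally treat their contact as crystal packing, although only a solution measurement can settle it. We can examine interface conservation, hydrophobicity and the preparative gel filtration trace, remembering that an elongated monomer can elute early. Then we run SEC-MALS or analytical ultracentrifugation on truncated and full-length protein, from low micromolar concentrations upward, looking for about 31.5 versus 63 kDa for the truncated form. If a dimer appears, an interface mutation that disrupts it while preserving folding would link it to our crystal arrangement.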